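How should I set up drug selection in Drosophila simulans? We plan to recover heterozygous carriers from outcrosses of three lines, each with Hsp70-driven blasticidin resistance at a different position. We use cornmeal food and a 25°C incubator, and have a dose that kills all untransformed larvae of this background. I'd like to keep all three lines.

**Best answer:** Most people would worry about natural tolerance in another species, but your dose already kills that background.

I would ask instead about using one inducible gene in several locations. Left uninduced, such a gene supplies only what leaks through, and the leak can vary with its neighbours. Protection in one line therefore promises little for another.

In D. melanogaster, Hsp70-driven blasticidin resistance works unheated at one site but needs heat shock at another, probably because expression there is lower. I suspect the same could cost you a good simulans line.

Settle induction and dose together for each insertion. Rear each cross and non-carriers on vehicle and several doses, with and without heat, using four vials per condition. Try 37°C for 30 minutes on days 1, 3, 5 and 7 after setup, checking on vehicle that simulans tolerates it. Choose the lowest dose, with heat where needed, that kills every non-carrier and leaves about half the matching vehicle yield, all carriers by PCR.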